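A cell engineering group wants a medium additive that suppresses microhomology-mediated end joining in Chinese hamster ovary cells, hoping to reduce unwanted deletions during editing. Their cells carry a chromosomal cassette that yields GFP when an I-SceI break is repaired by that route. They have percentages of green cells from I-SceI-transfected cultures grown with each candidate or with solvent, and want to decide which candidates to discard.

Consider where green cells come from. Let R be the fraction produced by repair of I-SceI cuts, and B the fraction that would glow anyway. If these add, the measured ratio is

(R_additive + B_additive)/(R_solvent + B_solvent).

An additive that halves R while raising B by the amount lost gives a ratio of one and is wrongly discarded. Replication only makes that ratio more precise.

Omitting I-SceI sets R to zero and exposes B. Therefore, culture cells without nuclease in solvent and in every additive, matching concentration and time. Induced background has little documentation and may well be absent. If B holds steady, keep the ordinary comparison.

If B rises appreciably relative to R, the result is confounded, and subtraction relies on unverified additivity. Remove the cassette from the measurement by transfecting pre-cut, non-replicating reporter plasmids, with intact versions in parallel for each treatment. At 24 hours, compute F, the reporter's positive count times mean intensity over the same product for a transfection marker. Percent repair is 100 × F(cut)/F(intact). Judge those candidates against solvent on this value, remembering that plasmids only approximate chromosomal repair.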